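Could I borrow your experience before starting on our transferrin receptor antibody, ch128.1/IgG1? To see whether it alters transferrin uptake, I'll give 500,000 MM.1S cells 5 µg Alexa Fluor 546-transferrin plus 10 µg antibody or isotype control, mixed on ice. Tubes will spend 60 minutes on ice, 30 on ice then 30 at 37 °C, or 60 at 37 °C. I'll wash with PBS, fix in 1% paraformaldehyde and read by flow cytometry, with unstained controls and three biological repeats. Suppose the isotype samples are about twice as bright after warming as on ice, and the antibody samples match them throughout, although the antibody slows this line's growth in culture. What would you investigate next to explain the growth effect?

Let's start with what the cytometer sees, which is surface and internal transferrin together. Could surface label be hiding a block of internalisation? On ice we measure surface binding alone. On warming, labelled receptors move inside and others emerge to load, which explains the doubling. If the antibody stopped internalisation, we would expect a signal nearer the ice value. To match the control, it would need to add just enough surface receptor to replace the missing internal pool at both warm times. Slow binding on ice is also an unlikely explanation for the rise, since 5 µg in up to 1 mL is roughly 60 nM or more, well above the receptor's dissociation constant. An acid wash could tighten this, but a large hidden block is improbable.

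Then we compare timescales. Transferrin cycles in roughly 10 to 20 minutes, so our readings approach a steady state and could miss a modest rate change. Growth takes days, leaving time for a bivalent antibody to divert receptors gradually to lysosomes without much effect in the first hour.

So we can accept that the antibody does not appreciably block transferrin binding or acute uptake, and look next for slower receptor loss causing iron starvation. We would measure total receptor by western blot and surface receptor with a non-competing antibody at about 4, 24 and 48 hours, repeating the uptake assay and following ferritin or labile iron. The decisive test is whether ferric ammonium citrate, which bypasses the receptor, restores growth. If it doesn't, we turn to iron-independent signalling, cell-cycle arrest and apoptosis.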